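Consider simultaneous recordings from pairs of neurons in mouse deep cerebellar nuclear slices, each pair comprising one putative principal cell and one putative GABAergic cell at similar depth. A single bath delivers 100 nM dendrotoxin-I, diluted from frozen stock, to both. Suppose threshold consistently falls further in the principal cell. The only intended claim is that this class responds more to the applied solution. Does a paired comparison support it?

Begin with what sets each reading. A cell's threshold shift depends on its own properties and on the active toxin concentration, c. Write the principal cell's shift as P(c) and its partner's as G(c).

Frozen dendrotoxin used on mouse cerebellar slices appears to weaken over weeks. Recording one class early and the other late would therefore give P(c1) − G(c2), mixing cell class with a possible change in potency. With normal average shifts of only about 1.5 to 4 mV, the later class might even seem unresponsive, and that null would need a positive control or fresh toxin.

Here both cells meet one aliquot at one moment, so c1 = c2 and each pair gives

D = P(c) − G(c).

The size of D may depend on the solution's strength, but a difference in stock age cannot have produced it. The claim concerns only that solution and requires no assumption of complete block.

Obtain each shift from averaged spikes at matched interspike voltage, calculate D for every pair, and report its mean and confidence interval with the ordinary paired test.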